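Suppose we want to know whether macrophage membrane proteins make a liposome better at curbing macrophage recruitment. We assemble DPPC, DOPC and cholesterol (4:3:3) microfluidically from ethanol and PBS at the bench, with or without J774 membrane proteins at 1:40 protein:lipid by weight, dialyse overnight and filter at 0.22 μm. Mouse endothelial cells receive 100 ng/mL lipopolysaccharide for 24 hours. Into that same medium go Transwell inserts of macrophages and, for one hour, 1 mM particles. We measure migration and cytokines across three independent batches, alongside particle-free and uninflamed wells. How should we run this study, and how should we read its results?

Let's imagine we credited the proteins with an effect, every control looked fine, and we were wrong. What could have differed between the particles unnoticed? Endotoxin is one candidate, since bench assembly and dialysis can introduce it and a 0.22 μm filter won't remove it. But our medium already contains 100 ng/mL lipopolysaccharide, roughly 500 to 1,000 EU/mL and near saturation for these macrophages. Even a dirty preparation contributing 10 EU/mL would add only a percent or two. That could matter in uninflamed wells receiving particles, but hardly in our main comparison.

Could the proteins instead mop up lipopolysaccharide? At 1 mM lipid we add at most roughly 16 μg/mL protein, only a small fraction of it CD14 or TLR4. Both formulations offer the same lipid sink, and the endothelium has already had 24 hours of stimulation, so this is unlikely to dominate. It does mean we can't assign an effect to one cell type, because both encounter the stimulus and the particles.

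Finally, filtration might remove more of one formulation. A loss of tens of percent could matter, so we set the dose from lipid measured after filtering and confirm that the protein was retained.

We can therefore run the study as planned, treating any medium change after the hour identically in all wells, since it removes accumulated chemokines. Once inflamed wells show more migration than uninflamed ones, we compare the two formulations within each batch. Consistently lower migration with the proteins, at similar viability, means they improve the liposome in this model, with lower cytokines as support. Equal reductions point to the lipid alone.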